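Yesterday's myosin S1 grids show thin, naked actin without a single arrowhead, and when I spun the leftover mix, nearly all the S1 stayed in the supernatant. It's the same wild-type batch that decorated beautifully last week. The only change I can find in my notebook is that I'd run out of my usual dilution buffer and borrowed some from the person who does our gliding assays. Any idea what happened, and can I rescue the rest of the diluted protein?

The borrowed buffer almost certainly contained ATP, which gliding assays need and which releases S1 from actin. Ask for the recipe, including any ATP regenerating system or methylcellulose.

Your S1 should be fine. Add apyrase at about 1 U/ml with 1 mM CaCl2, leave it for 20 to 30 minutes at room temperature, then repeat the spin with actin on a small portion. If S1 now pellets, make grids that day.

Alternatively, dialyse or desalt into your usual buffer and follow with apyrase, which is the better route if there's a regenerating system. If the buffer contains methylcellulose or much BSA, dilute fresh stock instead, since neither dialyses out and both can spoil your images.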